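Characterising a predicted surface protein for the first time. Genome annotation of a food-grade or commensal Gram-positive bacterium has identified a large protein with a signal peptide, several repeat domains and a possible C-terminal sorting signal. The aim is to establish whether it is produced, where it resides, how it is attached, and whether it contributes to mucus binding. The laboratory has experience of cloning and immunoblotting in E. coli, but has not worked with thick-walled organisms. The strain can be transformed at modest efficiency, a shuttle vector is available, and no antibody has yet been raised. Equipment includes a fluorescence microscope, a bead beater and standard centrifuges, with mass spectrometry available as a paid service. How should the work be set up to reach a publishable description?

Build the study around a knockout, a complemented strain and an antiserum. Start the antiserum now, using a nonrepetitive domain expressed in E. coli, as it takes two to three months. Meanwhile, delete the gene with a temperature-sensitive vector, which suits modest transformation efficiency. Complement from your shuttle vector with both the full gene and a version lacking the sorting signal, checking that the repeats survive cloning.

For early evidence of production, send trypsin-shaved peptides and an untreated control for mass spectrometry. Then blot medium, wall and protoplast fractions from exponential and stationary cultures, including a cytoplasmic marker. Boiling alone extracts these cells poorly, so digest with 5 mg/ml lysozyme and 100 U/ml mutanolysin in buffered 0.5 M sucrose with protease inhibitors for an hour at 37 °C. Use 3 to 8% gels, and expect smearing from attached peptidoglycan.

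Show exposure by immunofluorescence on unpermeabilised cells against the knockout. Retention in bead-beaten walls after boiling in 4% SDS, release by mutanolysin and a shift of the truncated version into the medium or SDS extract together support covalent anchoring. The truncated control matters because wall digestion also frees tightly bound or trapped proteins. Report this as anchoring dependent on the sorting signal, since demonstrating the bond itself takes mass spectrometry of the peptidoglycan-linked peptide.

Finally, compare all strains on mucus-coated and BSA-coated wells in three independent experiments. Test purified repeats too, since redundant adhesins can hide a phenotype. If deletion fails, expression in Lactococcus lactis plus antibody blocking is a good substitute.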